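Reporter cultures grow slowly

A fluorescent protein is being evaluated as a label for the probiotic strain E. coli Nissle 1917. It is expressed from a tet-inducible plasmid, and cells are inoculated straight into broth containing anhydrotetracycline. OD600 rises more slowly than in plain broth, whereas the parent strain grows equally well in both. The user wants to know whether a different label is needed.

Possible cause: Exposure from the outset can inhibit E. coli carrying a tet-inducible backbone with no insert. The healthy parent does not exclude this. Merely adding an empty-vector flask is also insufficient, because a struggling control can conceal a real reporter burden.

Remedy: Postpone induction. Grow three or more independent cultures each of reporter and empty vector from OD600 0.05 to 0.5. Divide each between solvent and 0.2 µg/mL anhydrotetracycline, then take half-hourly readings for four hours, diluting into the linear range.

At a predetermined time, say two hours, compute log2(final OD / OD at induction) for each half. Subtract the solvent value from the induced value. Suspect the label if this difference is more negative for the reporter than for the backbone.

Verification: This timing has little evidence across strains, so require matching backbone curves with and without inducer in Nissle. If they differ, dose lower or later and check that fluorescence still develops. A slight burden may go undetected because few doublings remain.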